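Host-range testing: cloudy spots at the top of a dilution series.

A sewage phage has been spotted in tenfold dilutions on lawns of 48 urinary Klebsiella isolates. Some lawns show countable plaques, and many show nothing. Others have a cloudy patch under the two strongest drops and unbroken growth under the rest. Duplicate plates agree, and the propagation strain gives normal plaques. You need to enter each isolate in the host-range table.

Enter the cloudy isolates as undetermined. Surface damage can cause such patches, but so can replication too weak to form plaques, so scoring them negative may discard hosts.

Infect each in exponential-phase broth at 0.1 phage per cell, alongside cell-free and isolate-only controls. Shake for 24 hours at 37 °C. Titrate starting and final samples, with cells removed, on the propagation strain. Run two independent experiments in duplicate. Count an isolate as a host, identified in broth, if its titre reproducibly rises beyond titration error and control changes. Otherwise, record that no amplification was detected.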